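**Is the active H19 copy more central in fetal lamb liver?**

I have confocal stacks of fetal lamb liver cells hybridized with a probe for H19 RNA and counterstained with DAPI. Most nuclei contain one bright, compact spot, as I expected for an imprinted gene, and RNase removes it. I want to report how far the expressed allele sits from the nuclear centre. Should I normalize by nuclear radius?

**Best answer**

The usual approach takes the spot as the allele, but RNA can collect in one tidy focus away from its gene. In fetal pig muscle, most single H19 spots do. Evidence beyond that tissue is thin, so check your liver cells before normalizing anything.

Detect the RNA in undenatured, 3D-preserved cells with a biotinylated probe and tyramide, whose deposit survives denaturation. Permeabilize again, denature, and hybridize an H19 DNA probe in another colour. In nuclei showing both alleles, measure from the RNA centre to the nearest allele's centre: d = √(Δx² + Δy² + Δz²), in micrometres. Choose a cutoff from your resolution, such as three z-steps, and ideally check it with a transcript known to stay at its gene. Report the distances and the fraction within the cutoff.

If spots consistently adjoin a locus, measure radial position from that DNA signal. If many are distant, drop H19 as your tag, since even the nearest allele may not be the source. Your current stacks give only the RNA's position.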